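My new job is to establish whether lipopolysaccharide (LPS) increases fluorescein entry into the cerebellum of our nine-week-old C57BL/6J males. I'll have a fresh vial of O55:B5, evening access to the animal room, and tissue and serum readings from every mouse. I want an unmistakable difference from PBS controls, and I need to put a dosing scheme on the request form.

Ordinarily I'd inject once and increase as needed, but 3 mg/kg may show too little and 5 mg/kg may kill mice. Two intraperitoneal doses of 2 mg/kg, on successive evenings, produce leak and seem rarely to be fatal. Experience differs between labs, so I'll request a small pilot against 4 mg/kg once, with matched PBS groups and approved humane endpoints. I'll assess survival and uptake a day after dosing ends. Clear, survivable leak from one injection means I keep it. If I get that only with two, I'm booking two evenings.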